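Dear student,

Seeing a yeast mutation worsen defects in finishing mitosis, you might conclude that it disables something helpful. Yet one mutant of the protein Net1 reportedly does this when carrying a detection tag, and relieves those defects when untagged. Nobody knows why, and testing the tag on normal protein needn't reveal it.

Likewise, fission yeast missing the anchor Pxl1 misplace their division walls, but less badly when a wall-building enzyme is fluorescently tagged. Normal cells divide centrally either way. These cases share a pattern, whatever their mechanisms: what seems to be the mutation's effect belongs to mutation and tag together.

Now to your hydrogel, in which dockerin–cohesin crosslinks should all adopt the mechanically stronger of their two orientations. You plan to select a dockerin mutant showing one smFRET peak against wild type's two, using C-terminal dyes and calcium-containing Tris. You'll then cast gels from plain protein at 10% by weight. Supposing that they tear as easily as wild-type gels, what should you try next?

Your selection, like both yeast experiments, judges two changes at once. The dye corresponds to the tag, and your two wild-type peaks to the reassuring normal cells. But whereas the enzyme tag softens a defect, a dockerin dye can exaggerate one. Even from a terminus, it can destabilise one orientation enough for a feeble mutation to remove the peak. The dye may penalise the strong orientation, but if in your construct it penalises the weak one, your gel could keep nearly the wild-type share of weak crosslinks, and you would wrongly decide that orientation doesn't affect strength.

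Before redesigning the gel, pull on single complexes of that very mutant, both labelled and unlabelled. Assign orientations from whole traces, since even a strong complex can break at low force after a stabilising domain unfolds. Vary the contact time too, because an aged gel may differ from a brief encounter. If the weak orientation returns without dye, choose your next mutant by dye-free pulling.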